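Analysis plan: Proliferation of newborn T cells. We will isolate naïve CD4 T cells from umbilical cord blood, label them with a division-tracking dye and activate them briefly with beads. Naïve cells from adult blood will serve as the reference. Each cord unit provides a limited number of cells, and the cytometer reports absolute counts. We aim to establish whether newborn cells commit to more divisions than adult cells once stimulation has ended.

The outcome is read days after the beads are gone, when the only IL-2 in plain medium is whatever each sample secretes. Cord and adult cells may supply different amounts, so that signal must be blocked. Blockade by itself, however, would deplete these small cultures just when we need to see division level off. Our primary condition will therefore combine blockade with added IL-2. In naïve cells with CD25 blocked, a dose around three times the neutralizing capacity can sustain viability without lengthening the burst.

Culture. Labeled cells will receive anti-CD3/CD28 beads at 1:1 and 100 U/mL IL-2 for 42 hours. After bead removal, two washes and a baseline count, they will enter three arms. The primary arm will contain complete medium with MQ1-17H12 anti-IL-2 at 5 µg/mL, basiliximab at 1 µg/mL and recombinant human IL-2 at 31.6 U/mL. The second will omit the IL-2, and the third will contain only medium. Live cells in every generation will be counted daily for four days.

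Endpoint. Each count N_i will be divided by 2^i, where i is the generation, to give C_i. We will compare groups on each donor's highest mean division number, Σ(i × C_i)/ΣC_i, in the primary arm.

Validation. The concentrations originate from a single laboratory, and we will not presume that they transfer to cord blood. A pilot must show higher late ΣC_i with the supplement, a similar fall in Myc in both antibody arms, and matching mean division numbers on days when both have adequate counts. Should the supplement increase division, we will titrate it downward.

Survival. We will report ΣC_i as a fraction of baseline in all arms, because both blocking and supplying IL-2 can mask differences in its production. A group difference confined to plain medium will prompt measurement of supernatant IL-2 and surface CD25 before any claim about intrinsic survival.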